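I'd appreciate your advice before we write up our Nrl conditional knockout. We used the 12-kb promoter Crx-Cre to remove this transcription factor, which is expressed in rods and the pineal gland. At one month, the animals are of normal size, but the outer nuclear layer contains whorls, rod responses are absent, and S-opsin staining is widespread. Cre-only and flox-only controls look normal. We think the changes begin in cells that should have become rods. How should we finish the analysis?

A quick verdict that the whorls are a driver artifact would throw away a real photoreceptor phenotype. That suspicion belongs to essential genes expressed throughout the body. The 12-kb line also recombines in pigment epithelium and parts of the brain, so with those genes it can produce whorls and general illness, and I would recommend the 219-kb BAC-Crx-Cre.

Within the eye, however, Nrl is a rod gene. The pigment epithelium does not depend on it, and excising a silent gene there removes no protein. Its pineal expression offers no plausible explanation for rods acquiring cone features. Keep your present animals and complete the work as planned.

Stain sections to confirm that NRL is gone, and use rhodopsin and cone markers to document the change in cell identity. Count whorls in matched retinal regions with genotypes masked, taking one average per animal. Compare rod and cone responses with those of both control groups. You can then describe the altered identity and disordered layering as consequences of losing NRL from developing rods.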